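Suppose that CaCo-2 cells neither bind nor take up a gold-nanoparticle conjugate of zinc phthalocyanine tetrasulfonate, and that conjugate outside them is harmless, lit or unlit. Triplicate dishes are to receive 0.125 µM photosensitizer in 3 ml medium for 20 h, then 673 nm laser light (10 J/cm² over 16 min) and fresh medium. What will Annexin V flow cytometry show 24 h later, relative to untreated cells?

Let's follow the photosensitizer through the experiment. For 20 h the conjugate sits in the medium without binding to or entering the cells. It is still there when the laser comes on, but we have stipulated that it is harmless outside them, even when lit. Then the medium change removes it. Any extra death would have to come by some other route.

One candidate is dye leaving the gold during the incubation and entering cells by itself, since our assumption covers only the conjugate. The most we could release is 0.125 µM, and partial release would give less. The free dye carries four negative charges, crosses membranes poorly and binds serum proteins if they are present. We would need both substantial release and effective uptake to get appreciable killing. Nothing given points to an unstable conjugate, so we shouldn't build the prediction on that.

Another candidate is the illumination itself. Delivering 10 J/cm² over 960 seconds means about 10 mW/cm², which is gentle. Cells and medium absorb little at 673 nm, and the small amount of conjugate should not warm the dish appreciably. Sixteen minutes outside the incubator may cool the medium and raise its pH a little, but CaCo-2 cells ordinarily tolerate that without dying the next day.

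We should also remember that detaching these tightly adherent cells creates some Annexin V staining. That sets a background in both groups, and gives no difference as long as we change the medium and harvest them alike.

So at 24 h we expect the treated dishes to look essentially like the untreated ones. Most cells will be viable and Annexin V-negative, with a similar small positive fraction, roughly 5–15% depending on the harvest, and no meaningful rise in early apoptotic or late apoptotic and necrotic cells.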